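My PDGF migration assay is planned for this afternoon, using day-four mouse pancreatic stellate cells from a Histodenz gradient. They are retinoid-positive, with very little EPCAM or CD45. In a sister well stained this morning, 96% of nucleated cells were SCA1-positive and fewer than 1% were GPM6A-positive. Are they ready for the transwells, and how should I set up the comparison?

They are ready. Gradient isolates need extra sorting when they carry appreciable mesothelium, which retinoid, EPCAM and CD45 readings fail to reveal. Your sister well answers that directly at the stage of use: the mesothelial marker GPM6A is almost absent, and nearly everything bears the fibroblast marker SCA1. Seed equal numbers into replicate inserts in low-serum medium, with PDGF or vehicle underneath. Stop all inserts together, wipe the upper surfaces, and count migrated cells blind to treatment. Repeat with independent isolates, treating each isolate as one biological replicate.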